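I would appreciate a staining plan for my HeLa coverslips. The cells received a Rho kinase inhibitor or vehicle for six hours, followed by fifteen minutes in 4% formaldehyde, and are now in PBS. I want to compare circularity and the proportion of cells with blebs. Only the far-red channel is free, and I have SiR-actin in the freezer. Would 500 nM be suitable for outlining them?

A hasty verdict would blame any blebs on SiR-actin and send you off to buy another probe unnecessarily. That concern belongs to living cells, where the probe stabilises filaments and can cause aggregates and blebbing, particularly alongside verapamil. For live shape measurements, the weaker-binding SiR-XActin is the better choice.

Your cells went through formaldehyde before meeting any stain. They can no longer contract or remodel their cortex, so SiR-actin cannot make them bleb. It also suits this job better, since it survives washing and is nearly twice as bright as SiR-XActin in fixed cells at your concentration.

Go ahead with 500 nM in PBS for about an hour, protected from light, then rinse and image. Verapamil serves no purpose because the efflux pumps are no longer working. Stain both groups together and keep the acquisition and segmentation settings identical. Calculate circularity as 4π × area / perimeter², score blebs with the treatment labels hidden, and summarise by independent experiment. You can interpret differences between the groups in the ordinary way.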